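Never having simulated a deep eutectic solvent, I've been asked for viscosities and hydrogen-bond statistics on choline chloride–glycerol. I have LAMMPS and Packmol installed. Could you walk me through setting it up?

I'd use Doherty and Acevedo's OPLS-DES parameters, with ionic charges scaled to ±0.8, and assume the usual 1:2 salt-to-glycerol ratio.

1. Pack 300 choline, 300 chloride and 600 glycerol into a 56 Å cube with 2 Å tolerance, then build the data file with Moltemplate or fftool.
2. Use real units, geometric mixing, 1-4 scaling of 0.5, PPPM, a 12 Å cutoff and 1 fs steps, with SHAKE on bonds to hydrogen. Watch units and factors of two when converting GROMACS parameters.
3. Minimize, mix at 450 K for 5 ns, cool, and equilibrate for 20 ns in NPT. Expect about 1.19 g/cm³ at 298 K.
4. Run at least five independent 50 ns NVT simulations at the average density, saving off-diagonal pressures every 5 fs and coordinates every picosecond.
5. Average the Green-Kubo integrals and fit the plateau for viscosity, adding runs if it's noisy.
6. Count hydrogen bonds with TRAVIS or MDAnalysis, separating donor and acceptor types and including chloride. Use angles above 150° and distance cutoffs from the first RDF minima.

Start near 350 K, because room-temperature viscosity is several hundred mPa·s and converges very slowly. If colder runs never plateau, try periodic perturbation, extrapolated to zero forcing. Compare against measurements on dry samples, since water lowers viscosity sharply.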